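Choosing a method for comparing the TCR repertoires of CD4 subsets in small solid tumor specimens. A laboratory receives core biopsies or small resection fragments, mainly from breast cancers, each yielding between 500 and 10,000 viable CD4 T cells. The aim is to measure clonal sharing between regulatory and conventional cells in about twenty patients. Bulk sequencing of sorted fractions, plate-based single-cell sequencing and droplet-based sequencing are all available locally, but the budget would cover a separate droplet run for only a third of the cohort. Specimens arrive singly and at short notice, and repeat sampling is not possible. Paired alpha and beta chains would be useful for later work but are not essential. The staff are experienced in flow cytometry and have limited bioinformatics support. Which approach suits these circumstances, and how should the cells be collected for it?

I would use plate-based single-cell TCR sequencing with index sorting. It suits these cell numbers, gives direct clone counts and paired chains, and lets you freeze plates as specimens arrive.

Digest briefly with collagenase and DNase, avoiding dispase, which cleaves CD4. Stain for viability, CD45, CD3, CD4, CD8, CD25 and CD127. Collect CD25-high CD127-low Tregs, CD25-negative conventional cells and CD25+CD127+ cells, index sorting all CD4 T cells when scarce. In breast tumors, the double-positive cells can resemble activated Tregs and share their clones, so counting them as conventional can inflate overlap, while discarding them hides a possible intermediate.

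Sort in single-cell mode into the protocol's lysis buffer with RNase inhibitor, leaving a few wells empty. Spin, freeze on dry ice and store at -80°C. Keeping prepared plates frozen makes short notice manageable.

Aim for 200 to 400 cells per subset, accepting that the smallest specimens may give only 50 Tregs. Use barcoded multiplex PCR, including FOXP3 if possible, because activated conventional cells can enter the Treg gate and mimic sharing. Add CCR8 and CD40LG to help check the double-positive cells, whose identity is uncertain. Pilot the PCR on blood first.

Analyze with MiXCR and compare all three pairwise overlaps per patient at matched cell numbers. This depth mainly detects expanded clones, so sort surplus cells into bulk lysates as a reserve.

Bulk RNA sequencing of TCR beta with UMIs is the better alternative if plate costs prove too high or most specimens are cell-rich, though sorting impurities are harder to recognize. Hashed, pooled droplet runs are worthwhile if you need transcriptomes, but freezing and loading losses would endanger the smallest samples.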